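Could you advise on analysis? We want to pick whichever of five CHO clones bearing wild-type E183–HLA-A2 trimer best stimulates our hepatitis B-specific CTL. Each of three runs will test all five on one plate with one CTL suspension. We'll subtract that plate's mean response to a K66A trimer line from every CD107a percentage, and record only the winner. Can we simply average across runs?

Day-to-day variation in the CTL is the usual concern, but every candidate appears in every run.

Your blank is a mutated ligand, and partly disabled ligands can still excite responsive cells. These CTL do recognise K66A, so subtraction will understate their specific responses. Measuring absolute responses would call for V152E, which silences them.

To alter your choice, however, the excess would have to be subtracted unequally among candidates. You remove the same number from all five on each plate, leaving every gap between them unchanged, even after averaging. Keep your control and layout, average the three corrected values for each clone, retaining any negative ones, and take the highest.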